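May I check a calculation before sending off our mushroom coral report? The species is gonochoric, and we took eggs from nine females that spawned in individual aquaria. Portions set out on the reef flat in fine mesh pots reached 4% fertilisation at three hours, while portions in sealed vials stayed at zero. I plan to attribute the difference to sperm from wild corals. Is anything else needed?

Your calculation is sound. Blank vials can mislead when a hermaphrodite's eggs are enclosed with its own sperm, because selfing may occur late and account for all of a small yield. That situation calls for offspring genotypes. Your donors are females and released only eggs, so the sperm had to come from other individuals. Take pot minus vial for each female, average the nine values, and report 4% with its uncertainty as fertilisation by wild males during the deployment. You can send the report without genotyping.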